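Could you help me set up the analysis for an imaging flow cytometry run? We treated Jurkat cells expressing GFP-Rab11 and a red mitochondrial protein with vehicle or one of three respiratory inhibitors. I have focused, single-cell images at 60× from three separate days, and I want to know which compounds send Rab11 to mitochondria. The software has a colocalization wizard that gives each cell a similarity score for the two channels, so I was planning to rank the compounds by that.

Inspect intensity profiles for each compound before ranking. Rab11 rides on endosomes, which could gather beside mitochondria without raising pixel similarity. Normalizing mitochondrial intensity to a surrounding ring could even suggest depletion.

If the peaks coincide throughout, use the wizard. Otherwise, export images from all groups and measure distances from Rab11 puncta to the nearest mitochondrial edge. Compare these with puncta randomly repositioned in the same cytoplasmic region, since Jurkat cytoplasm is crowded. Rank compounds by how much they shorten distances beyond chance, relative to vehicle. If puncta are unresolved, use confocal images.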